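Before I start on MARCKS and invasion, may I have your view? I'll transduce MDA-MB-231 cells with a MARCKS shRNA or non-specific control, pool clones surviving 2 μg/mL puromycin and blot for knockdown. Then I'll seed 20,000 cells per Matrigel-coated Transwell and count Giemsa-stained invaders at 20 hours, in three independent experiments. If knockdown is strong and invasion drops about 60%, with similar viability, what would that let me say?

Let's walk through what touches these cells and ask what else it does. The vector and puromycin can stress cells and select among them, but both arms get both, and pooling survivors averages out insertion sites and clonal quirks. Giemsa comes after the cells have crossed, and since we count cells, a change in spreading shouldn't distort the result. Could we simply have fewer cells? Viability is similar, and with a doubling time of roughly 30 hours, even complete arrest would leave only about 35 to 40% fewer at 20 hours. A realistic slowdown falls well short of our 60%.

Next comes the hairpin, which can also repress other transcripts through its seed sequence. Our non-specific control has a different seed, and neither the blot nor three repeats would reveal this. To mislead us, those side effects would have to supply most of a large invasion defect while sparing viability. That can happen with a single hairpin, so it limits how firmly we name the cause. Still, MARCKS regulates actin and PIP2 at the membrane, so reduced motility is just what we would expect from losing it, and an on-target effect is the likelier reading.

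Finally, Matrigel is an adhesive surface as well as a barrier, and the pores make cells squeeze. Poorer attachment or crawling could therefore explain the whole drop without any change in matrix digestion. That would still be reduced invasion, with the mechanism left open.

We could say that this MARCKS shRNA reduces MDA-MB-231 invasion through Matrigel by about 60% without appreciable loss of viability, supporting a role for MARCKS in invasion in vitro. The plan is sound for that. A second independent hairpin or an shRNA-resistant rescue would secure the attribution, and uncoated inserts would show how much reflects general migration.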